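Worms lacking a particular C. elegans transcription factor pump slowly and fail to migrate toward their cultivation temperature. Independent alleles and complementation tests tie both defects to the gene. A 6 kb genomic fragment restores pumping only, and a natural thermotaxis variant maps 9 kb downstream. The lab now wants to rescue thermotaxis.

**1. Is extending the fragment through the variant enough?**

It may not be. Mapping reveals only strain differences, so essential shared elements could lie much farther out, on either side.

**2. What should be injected first?**

Co-inject overlapping fosmids, about 10 ng/µL each, with a fluorescent marker. Cover roughly 25 to 40 kb upstream and likewise downstream. The clones can recombine within the array.

**3. Is all that DNA required?**

Perhaps not, since those distances reflect one locus. Test single clones alongside, and if only the combination restores thermotaxis, trim each end.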